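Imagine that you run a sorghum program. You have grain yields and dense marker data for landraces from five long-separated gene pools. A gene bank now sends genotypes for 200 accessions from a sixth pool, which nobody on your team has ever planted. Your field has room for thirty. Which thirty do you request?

Fit genomic BLUP across all six pools with only an intercept fixed, and take the thirty highest predictions. You will want to correct for structure, but that can scramble rankings even inside the new pool. A pool factor usually costs accuracy, probably by discarding information about allele effects. Fixed principal components occasionally cost far more. Random cross-validation won't warn you, because it never presents an unfamiliar pool. Labs disagree on these penalties, so test them yourself: withhold each pool whole, score accuracy within it, and accept corrections only for consistent gains.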